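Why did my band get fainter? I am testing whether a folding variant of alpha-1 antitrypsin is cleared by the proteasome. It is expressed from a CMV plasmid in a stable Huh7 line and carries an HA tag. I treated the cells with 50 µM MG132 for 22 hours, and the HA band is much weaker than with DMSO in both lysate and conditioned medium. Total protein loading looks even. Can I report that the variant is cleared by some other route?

Not yet, because your cells may simply be making less of it. Being driven by CMV does not shield a transcript from MG132, and such a long, strong exposure can lower the message enough to cut protein severalfold inside and outside the cell.

Think of the steady-state level as P ≈ t × m / (d + s). Here m is the amount of mRNA, and t, d and s are rate constants for translation, degradation and secretion. You meant to lower d, but a larger proportional fall in m than in d + s weakens the band.

Start with RT-qPCR for the tagged transcript under each condition you blotted, using primers that distinguish it from the endogenous gene. Construct DNA amplifies too, so include DNase and no-reverse-transcriptase controls. Check that your reference genes hold steady at equal RNA input. Subtract reference Ct from transgene Ct, subtract the DMSO value from the treated value, and calculate 2^(−ΔΔCt). If mRNA has dropped along with protein, your blot cannot rule the proteasome in or out.

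Next, compare 1–10 µM for 2–8 hours with matched DMSO. You want the mildest exposure that raises polyubiquitin and spares both viability and transcript. Immunoprecipitate faint material from the medium before considering longer treatment. Quantify the insoluble pellet alongside lysate and medium, since the variant may have moved there.

Then follow turnover in a short chase, using MG132 and, separately, the more selective epoxomicin. If both slow its loss in viable cells, you have support for proteasomal clearance.

Finally, put an unrelated reporter in the same vector. If that message also declines, suspect a promoter-level or cell-wide effect. An NF-κB explanation needs IκBα and nuclear p65 measurements, because NF-κB transcript levels do not reveal activity.

The evidence behind this warning is thin, the mechanism is unsettled, and toxicity may contribute. MG132 sometimes boosts CMV expression, so let your qPCR decide.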